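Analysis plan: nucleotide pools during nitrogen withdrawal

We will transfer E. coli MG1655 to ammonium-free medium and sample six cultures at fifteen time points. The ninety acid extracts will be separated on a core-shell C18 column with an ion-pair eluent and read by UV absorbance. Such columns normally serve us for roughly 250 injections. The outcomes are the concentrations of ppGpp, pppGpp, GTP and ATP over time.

Successive extracts probably deposit phosphate-binding metals on the column, so ppGpp can split and read low by injection 30–50. Solvent cleaning removes metals poorly.

After confirming pH tolerance, we will therefore flush with 20–30 mL of 50 mM EDTA, pH 8.0, every twenty injections, rinsing before and afterwards with 5% acetonitrile to prevent precipitation. Organic washing and ion-pair reloading will follow. This interval is unvalidated, so we will shorten it if ppGpp standards, run every tenth injection, deform.

If spiked extracts remain unquantifiable, ppGpp and pppGpp will be measured separately by strong anion exchange.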